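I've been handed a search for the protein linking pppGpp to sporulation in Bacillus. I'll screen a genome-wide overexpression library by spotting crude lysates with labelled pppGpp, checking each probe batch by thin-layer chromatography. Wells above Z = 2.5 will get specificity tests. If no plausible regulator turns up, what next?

Degraded probe would be the obvious suspect, but the chromatography will catch that.

What bothers me is that failing once ends a candidate's chances. Such rules consistently lose real cases with unimpressive signals. Selecting cells for abundant CRY1, a clock repressor, can discard working clones whose total protein has fallen, possibly through feedback.

My regulator could be similarly unimpressive beside GTP-binding proteins, which also hold pppGpp and probably stretch the plate's spread. I'd be tempted to call the effect indirect when I had simply missed the binder.

So I'd go back to every well and add 100 µM unlabelled GTP. Reserved for hits, it only classifies them, whereas across the library it can lift selective binders over the line, though nobody knows how often. I'll set aside lysate for both passes now, score them separately by plate, and purify candidates exceeding 2.5 in either.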